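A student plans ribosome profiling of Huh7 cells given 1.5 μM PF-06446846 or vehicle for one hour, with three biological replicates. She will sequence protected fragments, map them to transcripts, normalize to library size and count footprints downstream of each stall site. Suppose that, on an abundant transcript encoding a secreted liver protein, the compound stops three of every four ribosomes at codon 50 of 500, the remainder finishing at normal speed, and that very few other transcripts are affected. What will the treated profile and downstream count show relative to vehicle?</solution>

Ribosome profiling captures the roughly 30 nucleotides of mRNA that each ribosome protects from nuclease. The footprint count at a codon reflects how many ribosomes reach it and how long they stay. A stall therefore produces a local peak, while density beyond it, where elongation is normal, measures the flow of ribosomes that got through. PF-06446846 acts in the ribosomal exit tunnel and stalls translation on particular nascent peptide sequences.

Counts also scale with the amount of mRNA, so could a change in transcript abundance be mistaken for this inhibition? To produce a fourfold drop by itself, three quarters of the message would have to disappear within the hour, requiring a half-life of about 30 minutes even with transcription completely stopped. Abundant messages for secreted liver proteins typically last many hours. Stalling could prompt some decay and shift the exact ratio, but loss of mRNA alone would lower footprints along the whole coding region. It would not create a peak with a step down immediately after it. Abundance is therefore unlikely to alter the reading here.

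The treated profile will show a prominent peak at about codon 50, possibly with smaller peaks at roughly ten-codon intervals upstream where ribosomes queue. The rest of the upstream region should remain broadly similar to vehicle. From just beyond the stall to codon 500, density will fall to about one quarter of the vehicle level. At roughly five codons per second, ribosomes that had already passed the site when the drug arrived will have finished within a couple of minutes, long before harvest.

Because very few other transcripts respond, library-size normalization will preserve this difference. The downstream count will be about 25% of vehicle, a log2 fold change near −2, corresponding to roughly 75% less synthesis of the full-length protein.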